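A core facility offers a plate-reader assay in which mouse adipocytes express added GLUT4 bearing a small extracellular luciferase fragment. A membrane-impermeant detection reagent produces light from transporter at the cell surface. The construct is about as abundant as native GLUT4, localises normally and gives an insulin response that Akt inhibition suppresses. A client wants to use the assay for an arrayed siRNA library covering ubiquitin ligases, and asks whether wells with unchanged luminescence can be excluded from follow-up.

Question 1. Does the facility's validation justify excluding those wells?

Answer. It does not. Responding to acute inhibition is no guarantee of responding to gene depletion. A tagged transporter can largely miss changes that affect endogenous GLUT4, whichever instrument reads it. These cells also carry about twice the usual total GLUT4. Direct evidence is limited to one construct in one model, with the roles of dosage, tag, promoter and normalisation unseparated, so this assay needs its own test.

Question 2. What experiment should precede the library?

Answer. Silence roughly ten regulators in differentiated reporter and parental adipocytes together, include non-targeting controls, and verify equal depletion. Include Rab10, Stx16, Trarg1, Stx6 and Vps45. Akt1/2 and Tbc1d4 knockdowns make unreliable benchmarks. Treat for 20 minutes with no insulin, 0.5–1 nM or 100 nM in medium buffered with bicarbonate.

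Read luminescence from the reporter cells. Label living parental cells with LM048 in the cold without glucose, and fix afterwards, since this antibody depends on GLUT4 conformation. Insulin should raise staining about fivefold, and GLUT4 siRNA should reduce it. In both lines, also stain surface transferrin receptor and measure total GLUT4, because a surface/total ratio can conceal loss of transporter.

Question 3. How do the measurements decide the matter?

Answer. Calculate response = knockdown signal / non-targeting signal within each line, cargo and dose. Then fit reporter-line response = intercept + slope × parental response across the panel. The assay qualifies when the GLUT4 slope approaches one and replicate noise explains the scatter.

Transferrin receptor is endogenous in both lines, so it shows whether the knockdowns act comparably. If its slope is near one while the GLUT4 slope is flat, the reporter is the likely fault, and rescaling cannot recover the missing hits. If both are flat, troubleshoot transfection and noise. Any ligase that matters should be retested on native GLUT4 in parental cells before being dismissed.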